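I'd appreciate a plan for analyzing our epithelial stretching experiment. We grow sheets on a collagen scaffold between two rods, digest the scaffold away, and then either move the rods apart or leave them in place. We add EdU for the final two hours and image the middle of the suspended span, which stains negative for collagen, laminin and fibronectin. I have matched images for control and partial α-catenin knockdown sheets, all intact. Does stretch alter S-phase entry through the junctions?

Data like yours arise when force passes from the rods through the sheet, one cell contact to the next. On a coated elastic membrane, force also enters through matrix adhesions. There it can activate FAK, even when focal adhesions are barely visible, and the resulting push to proliferate can conceal junctional inhibition. That situation calls for FAK inhibition before and throughout stretch. The cells you score have no matrix to pull against, so the ordinary comparison will serve.

1. Count EdU-positive and total nuclei in the central span, blind to treatment.
2. Within each experiment, divide the stretched positive fraction by the unstretched fraction, separately for control and knockdown sheets.
3. Compare the log ratios across at least four independent experiments.

A control ratio that departs from one and returns toward one with knockdown supports a junction-dependent response. Check that cells in both groups elongated similarly. Laboratories disagree about whether junctional load slows or speeds proliferation, so use a two-sided test and establish the direction in your own sheets.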